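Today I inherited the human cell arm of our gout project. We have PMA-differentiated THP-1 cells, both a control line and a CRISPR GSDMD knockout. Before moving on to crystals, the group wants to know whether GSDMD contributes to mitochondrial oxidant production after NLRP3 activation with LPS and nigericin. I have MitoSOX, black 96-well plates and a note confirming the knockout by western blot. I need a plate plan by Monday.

What will be left in each well when I read it? Nigericin should rupture many control cells while the knockouts last longer. Fluorescence is approximately retained cells multiplied by brightness per cell, so half as many cells at double the brightness would look like no effect. Reading very early might miss the response altogether.

I need the pores to open without the cells bursting, and glycine allows that. My plan is as follows.

1. I'll plate both lines with and without stimulation, each with and without 5 mM glycine, making eight conditions. I'll also need blanks and full-lysis wells.
2. I'll add glycine one hour before nigericin and include it in the stain, washes and reading buffer.
3. Before staining, I'll collect supernatants and calculate percent LDH release as 100 × (sample − unstimulated)/(fully lysed − unstimulated). This decides whether the plate is interpretable: glycine must bring the control line down to roughly the knockout level. SYTOX can't tell me that, since it enters through pores.
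4. Six hours is a starting endpoint, but nigericin acts quickly. If LDH stays unequal, I'll shorten the exposure or lower the dose.
5. I'll load 2 µM MitoSOX for 30 minutes at 37°C, wash gently, and read in imaging buffer at 510/580 nm.
6. After subtracting blanks, I'll divide by the unstimulated value for the same line and glycine condition. Independent experiments will go into a two-way ANOVA testing the genotype-by-glycine interaction.

Support for this is limited to mouse macrophages, so I must verify it in THP-1 cells. I'll count cells, because glycine won't rescue detachment or apoptosis, and image for nuclear dye. Glycine should leave baseline fluorescence alone, and 20 µM MitoTEMPO, given an hour before stimulation, should reduce the response.

A control-line excess appearing under glycine would support a GSDMD contribution concealed by lysis, though it wouldn't prove direct mitochondrial damage. Equal signals with matched LDH would weigh against a large contribution at that endpoint.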